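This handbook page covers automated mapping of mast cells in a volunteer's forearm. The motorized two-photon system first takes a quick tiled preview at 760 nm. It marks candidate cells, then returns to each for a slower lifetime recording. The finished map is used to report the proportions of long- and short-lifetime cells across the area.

The quick preview decides which cells ever get measured, and it selects by brightness.

1. Pilot both groups at matched depths. Expect short-lifetime cells to be about 2.5 to 2.7 times brighter, opposite to unsensitized cultures, but verify this because the figure comes from one instrument.
2. At fixed, safe power, set both passes to pilot time × required photons / long-group binned photons. Slow recordings cannot recover cells the preview skipped.
3. Set the marking threshold for long-lifetime cells, since they drop out first.
4. Repeat some previews longer with a lower threshold. A larger long-lifetime fraction reveals undercounting.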